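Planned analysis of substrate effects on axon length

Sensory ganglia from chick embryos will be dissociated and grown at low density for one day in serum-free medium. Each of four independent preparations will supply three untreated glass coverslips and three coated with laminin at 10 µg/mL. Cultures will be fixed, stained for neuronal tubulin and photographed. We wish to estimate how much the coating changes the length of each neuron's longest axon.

Rationale. Ordinary coating can conceal the activity of a modestly acting protein. In sparse, serum-free chick sensory cultures, axons are as long on bare glass as on the adhesion protein ALCAM, although ALCAM supports growth when tethered on a nonstick background. Results on that point vary among laboratories, and anyone testing such a protein should examine their own blanks and dose series before declaring it inactive.

Our coating is laminin. In these same cultures, its effect on axon length is strong and is readily seen with ordinary coating. Growth on bare glass therefore provides a useful baseline, and the standard comparison answers our question.

Procedure.

1. We will divide each cell suspension among its six coverslips, keeping seeding density, medium and fixation time the same.
2. We will code the coverslips so that the person imaging and tracing them does not know the coating.
3. We will photograph fields at positions chosen in advance, to avoid favouring conspicuous axons. Adjacent images will be joined when an axon leaves a field, so that long axons are not lost.
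4. We will trace the longest axon of each isolated neuron from cell body to tip. Neurons without an axon will be tallied separately, and the same exclusion rules will apply to both surfaces.
5. We will average lengths within each coverslip, then average the three coverslips for each surface within a preparation. The preparation is the independent unit.
6. For each preparation, we will calculate d as mean length on laminin minus mean length on glass.
7. We will calculate the 95% confidence interval as mean(d) ± 3.18 × SD(d)/√4, where SD is the sample standard deviation and 3.18 is the t value for three degrees of freedom.

We will use ordinary coated coverslips and report the mean difference, its interval and all four paired values as laminin's effect on axon length.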